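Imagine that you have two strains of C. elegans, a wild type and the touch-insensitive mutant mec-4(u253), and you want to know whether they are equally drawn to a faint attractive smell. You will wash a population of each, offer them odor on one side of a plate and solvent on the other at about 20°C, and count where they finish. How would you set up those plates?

The customary recipe has you supply the odor immediately, and that starts the race with one team still in a huddle. After washing, this mutant clumps for about fifteen minutes. Does that cost it points? It could, if the gradient fades before it gets going. It could also finish late with exactly the same score.

Here is a practical alternative, though it hasn't been shown to beat the customary one. Put your worms in the center of a bare nine-centimeter plate, remove the liquid, and wait fifteen minutes. Both strains wait, so that their treatment matches. Then look, and if you still see huddles, try waiting longer with both.

Only now do you add a microliter of odorant in ethanol and, opposite it, a microliter of ethanol. Five minutes later, each spot gets a microliter of one-molar sodium azide. Leave all plates the same time, more than two hours, and count paralyzed worms in one stereomicroscope field per spot. Divide odor minus control by odor plus control. Record the share trapped, and check for side bias with solvent alone.

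So when you wash this mutant for a comparison, give every strain its fifteen minutes before the smell goes on.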